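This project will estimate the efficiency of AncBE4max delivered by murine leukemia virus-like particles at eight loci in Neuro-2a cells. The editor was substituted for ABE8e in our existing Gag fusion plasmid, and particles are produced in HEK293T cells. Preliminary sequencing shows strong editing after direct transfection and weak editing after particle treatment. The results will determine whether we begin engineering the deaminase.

Our primary analysis will test editor supply, because native Gag codons can limit a fusion even when editor and backbone each work elsewhere. We will humanize the fusion's Gag codons, leave its protein sequence and the helper unchanged, and produce both versions concurrently. We will compare ELISA editor-to-p30 ratios, then dose-matched editing paired by locus. Cargo may roughly double, though the supporting evidence is narrow. A rise in both measures will identify supply as limiting. Deaminase and repair work will be considered if cargo rises without better editing.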